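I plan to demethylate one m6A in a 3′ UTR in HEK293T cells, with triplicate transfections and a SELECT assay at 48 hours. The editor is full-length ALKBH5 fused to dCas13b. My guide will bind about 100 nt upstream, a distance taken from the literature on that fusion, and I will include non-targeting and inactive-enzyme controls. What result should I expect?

You are relying on someone else's number, which misleads when your system differs from theirs in a property that determines it. An inhibitor dose from human cancer cells can fall short in mouse melanoma cells, for example, possibly because the binding site differs.

Among m6A editors, that trouble arises with dLwaCas13a short-linked to the ALKBH5 catalytic domain. Its spacer needs to cover the adenosine, so a borrowed 100-nt offset would probably achieve nothing.

You, however, have the full-length enzyme on dCas13b, the very construct reported to act up to about 3 kb away. Your distance falls comfortably inside its own range. Keep the upstream guide and run the experiment as written. Efficiency varies among sites, but it is reasonable to expect partial demethylation, appearing as more SELECT product than in your controls.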